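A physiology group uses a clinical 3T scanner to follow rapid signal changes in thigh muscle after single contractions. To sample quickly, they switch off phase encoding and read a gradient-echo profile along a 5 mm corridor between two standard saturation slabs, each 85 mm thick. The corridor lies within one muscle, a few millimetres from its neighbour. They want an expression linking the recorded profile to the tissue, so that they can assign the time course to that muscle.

Ignoring relaxation, a saturation pulse with local flip angle α(y), followed by spoiling, leaves longitudinal magnetisation M₀cos α(y). With sideways position y unencoded, the profile is P(x) ∝ ∫M₀(x,y)cos α(y)dy.

This represents the corridor alone only if α jumps from zero to 90° at its borders. In reality, α climbs over roughly slab thickness divided by time-bandwidth product, easily a centimetre here. The neighbouring muscle can therefore enter the integral. Moving the slabs inward trims that contribution, but raises α at the centre and drains the wanted signal.

The best spacing must be found locally. In 7T head imaging, some systems leave 7–9 mm with a +4 mm gap and others need overlap, but those widths may not transfer to the thigh.

Restore phase encoding, keep the experimental timing, and image with and without saturation. Close the gap stepwise from 6 mm, overlapping only while sufficient central signal persists. Measure half-maximum width and the signal fraction outside the corridor, then select the narrowest setting with adequate temporal SNR.

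If that still includes the neighbour, steepen α with custom thin inner bands plus thick outer ones. These reach about 4 mm in the head, but verify width and SAR here.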